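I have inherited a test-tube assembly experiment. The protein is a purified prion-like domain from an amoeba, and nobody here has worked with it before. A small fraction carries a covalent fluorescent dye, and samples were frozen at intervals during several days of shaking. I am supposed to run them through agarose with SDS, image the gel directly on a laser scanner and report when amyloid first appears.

The scanner spares me a transfer, but polymers still have to enter the gel to make a smear. If late assemblies are too large, unheated samples could suggest that amyloid never formed, or formed and went away. Boiling might release them into the lane, yet it would erase any heat-sensitive polymers. I therefore need both treatments at every time point.

I will mix each sample well, bring it to 1% SDS and 50 mM DTT, and make two portions. One gets boiled for 7 minutes, and its partner stays at room temperature. My scan must cover the wells. Fresh monomer and labeled heat-sensitive fibrils will serve as controls, with the fibrils showing whether my heating worked.

I will report onset as the earliest time with a smear in either portion. A smear that outlasts boiling counts, and so does one that boiling reveals.

Little is known about how widely domains behave this way, so my own pairs will have to tell me. I will also measure thioflavin T binding, because SDS resistance cannot establish structure.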